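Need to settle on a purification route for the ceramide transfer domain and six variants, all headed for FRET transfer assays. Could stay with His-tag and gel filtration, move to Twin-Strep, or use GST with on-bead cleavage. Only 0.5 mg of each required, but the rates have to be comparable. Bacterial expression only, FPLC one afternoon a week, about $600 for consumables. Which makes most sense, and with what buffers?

I'd stay with the His-tag and gel filtration. It avoids recloning, fits your budget and removes aggregates that would distort comparisons.

Grow 0.5 to 1 L of each, inducing overnight at 18 °C. Lyse in 50 mM HEPES pH 7.5, 300 mM NaCl, 20 mM imidazole and 0.5 mM TCEP. Run parallel gravity columns with 0.5 mL fresh nickel resin each, washing with 40 mM imidazole and eluting with 250 mM. Avoid routine detergent, since carryover affects lipid transfer.

Gel filter into 20 mM HEPES pH 7.4, 150 mM NaCl and 0.5 mM TCEP. A Superdex 75 Increase 10/300 takes about 40 minutes per run, so seven fit one long afternoon if it's already equilibrated. Otherwise, split them over two weeks with wild type in both batches. Add 10% glycerol and snap-freeze single-use aliquots.

Measure concentrations by A280, adjusting extinction coefficients for tryptophan or tyrosine substitutions. Make wild type twice regardless, so you know how much rates vary between preps. The tag can stay on all seven unless your liposomes contain nickel lipids.

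With any tag, variants may retain different amounts of bacterial lipid, which might affect rates. Compare chloroform/methanol extracts of equal amounts of protein by thin-layer chromatography. If loads differ, try an on-resin CHAPS wash for all seven, remove the detergent thoroughly and recheck.

Twin-Strep is better if poorly expressed variants come off nickel dirty, though resin and cloning could consume your budget. I'd reserve GST for insoluble variants, since cleavage adds variability and residual fusion protein dimerizes.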